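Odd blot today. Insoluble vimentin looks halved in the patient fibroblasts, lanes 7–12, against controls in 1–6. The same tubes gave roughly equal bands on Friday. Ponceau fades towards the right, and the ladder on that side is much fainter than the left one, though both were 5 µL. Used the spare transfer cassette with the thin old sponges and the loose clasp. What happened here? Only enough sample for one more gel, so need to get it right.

Almost certainly uneven transfer. The thin sponges and loose clasp probably left poor contact on the right. Patient biology can't fade a ladder, so Friday's roughly equal bands are the better guide, and I won't quantify today's blot, even normalised to Ponceau.

If I still have the gel, I'll Coomassie it, since more protein left on the right would confirm this. Before using the last sample, I'll transfer a test gel with the same spare lysate in every lane, using the good cassette and fresh sponges. If Ponceau still fades, I'll check the buffer level and electrodes, or borrow another tank.

For the real gel, I'll bring the samples to room temperature and mix until fully dissolved, without boiling if they contain urea. I'll alternate patients and controls so no gradient can mimic a group difference, with ladder at both ends. The membrane needs to be evenly wetted (methanol first for PVDF), with bubbles rolled out and the stack snug and fully submerged in fresh, cold buffer. Then I'll use Friday's settings.

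I'll photograph the Ponceau before blocking and keep the membrane for reprobing. If transfer is patchy anyway, I can still roughly compare neighbouring lanes and fall back on Friday's blot while I grow more cells. The spare cassette gets a warning label today.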